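How much can a test at one setting tell you?

A drug embedded in an acid-resistant polymer can release well in standard simulated intestinal fluid, yet poorly at the lower pH reported for fed monkeys. The polymer barely dissolves there, probably letting the drug crystallise, so the standard test overpredicts absorption.

Platelets in rested, citrated blood clump more strongly to an activating peptide when the diluent contains calcium. Minutes after collection, plain saline apparently wins instead. Nobody knows why. These cases share a pattern: move the setting, and the verdict changes.

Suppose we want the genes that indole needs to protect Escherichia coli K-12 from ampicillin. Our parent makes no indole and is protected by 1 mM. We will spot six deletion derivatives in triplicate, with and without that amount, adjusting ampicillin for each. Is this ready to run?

One value is standing in for a whole range, which misleads whenever candidates peak in different places. Indole concentration is our pH or our delay, and a mutant peaking elsewhere would make its gene look indispensable.

In Pseudomonas, mutations can lower or raise the protective dose. For E. coli that is a suspicion, so check it before claiming a requirement. Here we have no single real-life setting to copy, and need curves. Run 0, 0.1, 0.25, 0.5 and 1 mM, separately enclosed, with and without each strain's ampicillin dose. Extend flat curves to 0.05 and, if tolerated, 2 mM. Reproducible protection anywhere rules out a strict requirement.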